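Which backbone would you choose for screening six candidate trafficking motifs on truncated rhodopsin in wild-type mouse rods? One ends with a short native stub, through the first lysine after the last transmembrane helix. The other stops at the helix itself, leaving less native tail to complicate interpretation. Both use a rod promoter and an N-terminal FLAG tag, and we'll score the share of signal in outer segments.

Best answer: Trimming as much as possible assumes that the material removed does only the job you want gone. Often it supports something more basic, and everything tested in that background then fails together. Legionella researchers meet this when they delete the adaptor IcmS to see which proteins need it for export. As cultures stop growing, the mutant also degrades a central piece of the exporter, and even adaptor-independent proteins appear dependent.

Your shorter backbone risks a similar general failure. It lacks the positive charge that probably pins the helix's cytoplasmic end, and it remains in the endoplasmic reticulum (ER) even with rhodopsin's own motif. I'd suspect the same with your candidates, giving you false negatives.

Take the stub, because ER exit can need the flanking lysine as well as a working motif. Run it empty, with each candidate, and with rhodopsin's motif as a positive control. Expect the empty stub to remain largely retained. To check the junction's role, also run the flush backbone with and without a promising motif. Include an untargeted membrane reference, since about half its signal reaches outer segments by default, and don't call any candidate inactive on the strength of a construct missing that lysine.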